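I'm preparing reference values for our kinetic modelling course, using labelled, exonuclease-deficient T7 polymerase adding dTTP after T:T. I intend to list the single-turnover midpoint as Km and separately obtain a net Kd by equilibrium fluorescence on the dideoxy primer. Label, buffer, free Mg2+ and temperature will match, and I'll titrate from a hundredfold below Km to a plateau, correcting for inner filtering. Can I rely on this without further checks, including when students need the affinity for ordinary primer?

Yes, you can report the rate midpoint as Km. And yes, your titration gives the net Kd for the dideoxy complex. List them separately, each with its primer.

The ordinary-primer affinity takes more work. Had this been a system where the midpoints agreed within about twofold, Km would serve as an approximation. In yours, Km is upwards of ten times higher, despite a clean hyperbola and rapid release.

Using Km would likely understate that affinity severalfold, while using the dideoxy value would likely overstate it about threefold. That factor is an estimate, so don't apply it as a calibration.

To supply the missing value, a workable route is normal-primer stopped-flow. Use 100 nM enzyme, 2 µM thioredoxin, 150 nM DNA and 12.5 mM Mg2+ in both fluorescence assays, with 0.05 to 3 mM Mg-dTTP for stopped-flow. Check release against extension, then fit traces and product together with the simplest sufficient model, quoting it alongside the Kd.

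For the course, release your two values and leave ordinary-primer affinity unassigned.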